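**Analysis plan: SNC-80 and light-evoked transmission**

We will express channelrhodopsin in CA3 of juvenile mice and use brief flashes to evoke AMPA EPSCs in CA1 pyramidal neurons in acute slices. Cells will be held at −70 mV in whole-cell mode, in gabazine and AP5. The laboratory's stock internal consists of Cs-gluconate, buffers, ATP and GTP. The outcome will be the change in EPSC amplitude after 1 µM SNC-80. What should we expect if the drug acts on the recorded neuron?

**Primary analysis.** The drug effect will be estimated from cells whose internal is supplemented with 100 µM spermine. Optical stimulation does nothing to prevent washout through the pipette, and the stock solution alone can make SNC-80 look inactive. As laboratories have obtained differing results, we will interleave stock-solution cells and analyze them separately.

**Measures.** Flashes will begin at break-in and repeat every 10 seconds, evoking about a fifth of the maximal response. No potentiating trains will be given. Each cell will contribute two ratios:

- Drift is the mean amplitude at 10–15 minutes divided by the mean in the first 30 seconds.
- Drug response is the mean amplitude in SNC-80 divided by the mean just before application.

**Expectations.** Stock-solution EPSCs should rise, possibly more than twofold, then level off and respond little. Supplemented cells should hold steady and then show enhancement, despite the gabazine.

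**Interpretation.** If neither group responds, we will report that enhancement was not detected in our preparation. If supplemented cells respond, we will conclude that the effect does not require GABA-A disinhibition.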